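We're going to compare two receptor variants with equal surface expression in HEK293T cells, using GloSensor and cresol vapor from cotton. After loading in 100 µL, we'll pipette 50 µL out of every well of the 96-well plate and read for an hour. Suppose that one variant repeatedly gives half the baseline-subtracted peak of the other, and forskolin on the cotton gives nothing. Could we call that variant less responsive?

Dripping from the cotton is the obvious objection, but forskolin is nonvolatile, so its silence would answer that.

Taking liquid away from living sensors is the step I checked, because it can weaken them even as it shortens the stimulus's journey. In this assay, wells left with 20 µL give about a third of the peak of those with 50 µL, perhaps from cell stress or lost substrate. To imitate a poor variant, though, that effect needs some wells to be shallower than others.

Your removal leaves 50 µL everywhere, which is both matched and the recommended starting volume. Go ahead, and report that variant as less responsive at the dose tested.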